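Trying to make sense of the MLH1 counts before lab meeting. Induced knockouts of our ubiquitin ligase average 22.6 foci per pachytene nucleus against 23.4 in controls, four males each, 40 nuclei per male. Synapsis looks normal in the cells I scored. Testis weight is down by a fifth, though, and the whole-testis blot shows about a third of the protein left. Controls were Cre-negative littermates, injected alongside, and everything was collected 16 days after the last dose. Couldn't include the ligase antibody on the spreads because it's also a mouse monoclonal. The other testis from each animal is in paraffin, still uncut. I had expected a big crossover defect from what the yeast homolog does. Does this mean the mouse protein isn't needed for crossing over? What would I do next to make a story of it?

Not yet, because you don't know that the cells you scored lacked the ligase. With a third of the protein left and smaller testes, mutant cells may have died before mid-pachytene, leaving escapers with normal counts. At 16 days, those nuclei were mostly spermatogonia during dosing, so there was time for selection.

1. Cut the paraffin testes first. Stain for the ligase with mouse-on-mouse blocking, alongside rabbit anti-SYCP3, and count pachytene cells per tubule. Positive pachytene cells point to escapers or persistent protein, while plentiful negative ones suggest your counts are meaningful.
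2. Run PAS-hematoxylin and TUNEL on adjacent sections. Missing spermatogonia suggest an earlier requirement, stage IV death suggests recombination or synapsis failure, and stage XII death suggests univalents.
3. Costain spreads using isotype-specific secondaries if the subclasses differ, or directly label one antibody. If the ligase doesn't survive spreading, check deletion in sorted pachytene cells.
4. If escapers dominate, pilot 0, 2, 4, 6 and 8 days after the last dose, since spermatocytes can lose a protein and die within days. Take the earliest day with mostly negative pachytene cells in near-normal numbers, going later if counts hold while depletion improves. Early samples may test only the ligase's role within pachytene, as those cells may have had it during zygotene. Add tamoxifen-treated Cre-only males, since Cre toxicity could also reduce testis weight. Score MLH1, stage proportions, RAD51 or DMC1, MSH4 and metaphase I bivalents.

If cells lacking the ligase throughout prophase have normal MLH1 counts and bivalents, it is largely dispensable for crossing over, perhaps through a paralog, and the cell loss becomes your story. For lab meeting, plot the per-mouse means and say that counts are near normal in surviving cells, with deletion still unconfirmed.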